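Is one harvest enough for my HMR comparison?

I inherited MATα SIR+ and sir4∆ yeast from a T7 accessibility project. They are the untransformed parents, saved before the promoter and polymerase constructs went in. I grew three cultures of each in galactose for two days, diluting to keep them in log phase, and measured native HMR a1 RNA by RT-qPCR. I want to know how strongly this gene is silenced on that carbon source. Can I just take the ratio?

The standard calculation is a ratio from steadily growing cultures, and its weakness appears when galactose also drives T7 RNA polymerase. Silenced chromatin blocks that enzyme well initially but leaks under prolonged exposure, so a late harvest understates the initial protection. That experiment calls for raffinose growth followed by a short induction.

Your strains are the untransformed parents, however, so they contain no T7 polymerase. Galactose is simply their food, and you are measuring a native gene under the very condition you care about. Go ahead with the harvest you have.

For each culture, divide a1 abundance by that of a stable reference transcript. Then divide the mean sir4∆ value by the mean SIR+ value, and show the variation among cultures. Check reactions without reverse transcriptase, since a little genomic DNA can overwhelm the signal from a silent gene. If SIR+ falls below the detection limit established by diluting sir4∆ RNA, give a lower bound. Describe the result as steady-state repression of a1 in galactose.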